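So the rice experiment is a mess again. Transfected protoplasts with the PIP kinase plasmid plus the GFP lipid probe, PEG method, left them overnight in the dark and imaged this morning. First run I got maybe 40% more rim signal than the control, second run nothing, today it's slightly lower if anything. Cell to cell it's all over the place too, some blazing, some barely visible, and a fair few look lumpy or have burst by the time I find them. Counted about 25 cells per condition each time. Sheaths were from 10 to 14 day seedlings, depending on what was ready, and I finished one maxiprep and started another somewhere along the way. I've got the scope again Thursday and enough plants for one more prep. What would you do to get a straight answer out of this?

I'd spend Thursday on one well-controlled comparison in healthier cells. Your three runs fit noise from uneven expression and damaged protoplasts, and 25 cells can't overcome that.

Use one age of seedling, ideally 10 to 12 days, and one maxiprep per plasmid, checked on a gel. Split the prep into three independent transfections each of kinase and control (kinase-dead if available, otherwise empty vector). Try 2 µg probe plus 8 µg effector per 100 µl of cells, since excess probe masks recruitment. Use a red-tagged kinase if you have one, or add a little mCherry plasmid to flag cotransfected cells.

Make fresh PEG, limit exposure to 10 to 15 minutes, use wide-bore tips and keep the osmolarity matched throughout. Aim for over 80% viability with FDA on a spare aliquot. Image at 12 to 14 hours in chambered coverglass, because coverslip pressure bursts protoplasts.

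Code the samples, alternate between them and take equatorial sections at fixed settings. Score 30 to 50 round, intact cells per transfection within a preset moderate brightness range, measuring rim over cytosol away from chloroplasts. Compare transfection means.

Include a known active PIP5K if you can. If it works and yours doesn't, check your kinase's expression. If neither works, or yours is expressed but the rim stays flat, switch to 32P labelling before calling it inactive. PLC-delta PH probes can miss a large PIP2 rise in Arabidopsis roots, though rice protoplasts may differ. A consistent increase will still need independent preps, so sow more rice today.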